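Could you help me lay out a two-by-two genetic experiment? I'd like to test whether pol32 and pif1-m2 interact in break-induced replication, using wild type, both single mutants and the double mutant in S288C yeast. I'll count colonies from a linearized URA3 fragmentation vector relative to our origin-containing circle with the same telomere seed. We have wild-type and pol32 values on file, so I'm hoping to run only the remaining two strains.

Each efficiency comes from two colony counts, so it depends on the circle's performance as much as on repair. Your circle works in wild type and pol32 but can yield no pif1-m2 transformants, despite having no break to mend.

Use seed-free pRS416 throughout. Transform each strain in parallel with 100 ng of it or of linearized vector, and divide the vector count by the pRS416 count.

Your filed values won't serve, because switching controls shifts the efficiencies and that shift could pass for a genetic effect. Run all four genotypes anew with this one control.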